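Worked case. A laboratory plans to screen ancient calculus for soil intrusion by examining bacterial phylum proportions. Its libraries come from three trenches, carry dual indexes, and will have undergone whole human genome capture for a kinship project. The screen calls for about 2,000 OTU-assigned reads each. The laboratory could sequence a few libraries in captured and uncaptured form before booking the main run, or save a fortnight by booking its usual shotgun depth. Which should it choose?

Begin by asking where the forecast comes from. The quicker route applies experience with untreated material to the by-product of a selective procedure. Even when selection barely changes the overall makeup, it may change how much of the material is usable, and only a count at the final step will show this.

In this screen, the final step is the assignment of apparent 16S reads to OTUs. The usual depth would probably supply about 1,000 where 2,000 are required. Sound specimens could fail the screen for lack of reads, and the failure might be blamed on burial conditions.

The paired trial is the better choice. Whole human genome capture can leave calculus with only half its shotgun assignment rate, for reasons not yet understood. Neither a constant 16S proportion, nor human content under 1%, nor lengthened human fragments shows that a library has escaped. Phylum proportions remain similar, however, so the screen itself is reasonable.

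Analyse both forms identically and calculate the ratio of their assignment rates. With a shotgun rate of 0.4 and a ratio of 0.5, each library needs 2,000 ÷ (0.4 × 0.5), or 10,000, 16S reads. Substitute the measured values, check duplication, and book the main run at the resulting depth.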